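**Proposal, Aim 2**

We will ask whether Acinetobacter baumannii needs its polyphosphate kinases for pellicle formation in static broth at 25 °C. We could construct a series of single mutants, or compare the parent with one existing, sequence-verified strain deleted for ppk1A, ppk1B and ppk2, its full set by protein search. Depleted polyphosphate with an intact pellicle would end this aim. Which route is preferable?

**Review**

Rejecting a target on one depleted mutant is risky when a related enzyme remains to sustain the trait. PPK1B loss can lower polyphosphate yet spare biofilm, which PPK1A loss reduces. The cause is unknown and laboratories' results are mixed, so single-copy knockouts call for a check of the other copy.

Your strain, however, retains no copy that could conceal a requirement. Single mutants would apportion an effect, which this aim doesn't ask. Use the existing strain, with the usual matching of phase and passage, and accept an intact pellicle as showing that these kinases are dispensable under your conditions.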